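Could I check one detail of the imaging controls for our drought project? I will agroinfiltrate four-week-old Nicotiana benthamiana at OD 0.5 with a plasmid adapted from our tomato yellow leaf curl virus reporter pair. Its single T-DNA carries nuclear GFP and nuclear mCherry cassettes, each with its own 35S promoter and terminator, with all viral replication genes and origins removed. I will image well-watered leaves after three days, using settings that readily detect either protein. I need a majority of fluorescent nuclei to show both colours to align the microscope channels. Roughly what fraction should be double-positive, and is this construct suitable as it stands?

It helps to start with what enters a plant cell. Agrobacterium transfers the DNA between the T-DNA borders as one piece, and your piece carries both colours. A cell that receives a complete copy therefore gets both genes. You are not relying on two separate deliveries, and at OD 0.5 many cells will receive several copies anyway.

The step we most easily take for granted is that a cell holding both genes will express both. There is a reason to question this with a reporter of viral ancestry, because replicating viral DNA can compete within a nucleus, allowing one version to dominate and giving patches of a single colour. That requires the viral replication machinery and an origin for it to act on. You have removed both, so your cassettes should behave as ordinary transient reporters, each with its own promoter and terminator.

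A few smaller effects could still leave a nucleus with one colour. A T-DNA can be truncated during transfer, and repeated 35S sequences can occasionally recombine, but these should affect a minority of copies, and an intact copy in the same cell supplies the missing colour. Silencing can reduce expression, although at three days it is unlikely to switch off one reporter in most cells. mCherry also matures more slowly than GFP, but the delay is short compared with three days, and your settings readily detect either protein.

Finally, consider what alignment requires. The two signals must mark the same objects, but they need not be equally bright. Both proteins are nuclear, and your leaves are well watered, so drought stress does not complicate this control.

Expect roughly 90% or more of the fluorescent nuclei to show both colours. The exact percentage is an estimate, but I am confident you will have a clear majority. The construct is suitable as it stands.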